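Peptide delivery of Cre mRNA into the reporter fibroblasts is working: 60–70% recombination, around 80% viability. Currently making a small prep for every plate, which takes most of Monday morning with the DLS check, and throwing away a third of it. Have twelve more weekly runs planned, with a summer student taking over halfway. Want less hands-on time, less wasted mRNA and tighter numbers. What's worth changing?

I'd move to one large, aliquoted batch with far fewer DLS checks, once a small storage trial shows that it holds up. The delivery is already good, so I'd leave the ratio and dose alone. Complexes made with an amphipathic peptide such as WRAP5 can stay active for up to about three months at 4 °C and may even become gentler, but this needs checking with your peptide and fibroblasts.

Next Monday, I'd make one pooled prep and split it into single-use, low-binding, RNase-free tubes. Some would stay at 4 °C, and the rest would be snap-frozen with 5 to 10% sucrose or trehalose and kept at −80 °C. I'd compare both with fresh material after one, two and four weeks, using spare wells in the scheduled runs, and keep a few fridge tubes for eight and twelve weeks. Recombination, viability and DLS all matter, since storage can change toxicity as well as potency. A quarter-dose condition is worth including because Cre can saturate and hide a loss of activity.

If frozen aliquots stay within the usual run-to-run spread, I'd make enough for all remaining runs plus about 15%, and thaw each only once. If only the fridge works, I'd batch every two to four weeks, within the age tested. Should viability improve with age, I'd make each batch about a month ahead so that runs don't alternate between harsh new and gentle old material. Fridge tubes still merit a quick DLS before use, and five minutes of sonication can restore a heterogeneous one. Mixing affects particle size, so it's safer to pool several normal-sized mixes than to scale up in one tube. One reference condition on every plate will reveal any drift.

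If neither stores well, the fallback is one fresh master mix each Monday with 10% excess, made from single-use peptide and mRNA aliquots. DLS can then be reserved for new stocks or odd results. If the cuvette volume is what drives the waste, a low-volume cell will help straight away.

For tighter numbers, I'd also fix the seeding density, passage range, readout time and flow gates, and freeze a bank of reporter cells now. Untreated wells should stay in every run to catch background recombination. The student should get a one-page protocol with pass limits and do two runs side by side before taking over, ideally without a batch change that same week.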